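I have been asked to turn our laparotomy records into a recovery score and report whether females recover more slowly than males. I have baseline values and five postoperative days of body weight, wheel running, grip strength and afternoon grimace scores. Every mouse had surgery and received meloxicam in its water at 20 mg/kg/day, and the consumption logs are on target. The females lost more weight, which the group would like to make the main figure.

Before scoring recovery, I need to know what the treatment contributed. The logs cannot show steady exposure, because mice drink mostly at night and clear meloxicam with a half-life near 2.3 hours. Six hours without drinking leaves 0.5^(6 ÷ 2.3), or 16%. Our afternoon scores were therefore probably taken below the estimated therapeutic range, although that range is borrowed from dogs and cats and cannot prove pain.

The weight figure worries me more. Five days at this dose can injure the gut and make females especially ill. Treatment may also weaken grip and temporarily cut running by nearly half, so my score could be measuring toxicity. Normal grimace scores would not exclude that.

I will ask our veterinarian today to review the animals and replace the regimen, perhaps with carprofen, and I will request histology on any saved stomach and small intestine. A repeat needs treated, unoperated mice of both sexes, with plasma sampled at lights-on and lights-off, early and late in treatment. For now, I will report that these records cannot separate slower healing from drug injury.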